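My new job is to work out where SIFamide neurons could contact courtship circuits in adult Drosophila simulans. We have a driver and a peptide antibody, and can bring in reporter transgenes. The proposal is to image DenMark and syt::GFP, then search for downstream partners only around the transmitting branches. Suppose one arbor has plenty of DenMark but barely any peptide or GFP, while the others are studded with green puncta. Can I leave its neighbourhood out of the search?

I can't exclude it on that evidence. In larval D. melanogaster, the thoracic and abdominal midline arbors of CCAP neurons have this appearance and still make output synapses with small clear vesicles. Bright syt::GFP on their peptide-rich fibres gives no warning of the omission. Carrying that over to another species, stage and peptide is an extrapolation, but I should check before discarding possible partners.

First I'll cross the driver separately to nsyb::GFP and syt::GFP. I'll stain both sets for GFP and SIFamide under identical conditions, then compare the doubtful arbor with a peptide-rich branch in each brain. Peptide-free stretches that nsyb::GFP reveals and syt::GFP misses will make it a candidate output site.

I have to read both outcomes carefully. Peptide-free nsyb::GFP also turns up in primary neurites, where I suspect it is cargo on the move, so signal alone doesn't demonstrate a synapse. And it labels the CCAP midline arbors only faintly and in part, so two blanks would just mean that I hadn't detected output.

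Next comes immunogold electron microscopy. In identified profiles I'll look for clustered clear vesicles or a dense bar opposite a postsynaptic thickening, without insisting on a T-bar. Should our antibody fail on sections, the workaround from melanogaster is to express CAPA peptide and detect it with anti-PRXamide at 1:1000. I would need to tell my cells apart from native CAPA projections. Peptide labeling will identify few profiles in so peptide-poor an arbor, which lets me show that outputs exist but not count them.

If I can't get microscope time, I'll start with an active-zone reporter and validate it in these neurons. As long as syt::GFP is my only vesicle marker, I'll record the arbor's output as unresolved and keep its neighbourhood in the partner search.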